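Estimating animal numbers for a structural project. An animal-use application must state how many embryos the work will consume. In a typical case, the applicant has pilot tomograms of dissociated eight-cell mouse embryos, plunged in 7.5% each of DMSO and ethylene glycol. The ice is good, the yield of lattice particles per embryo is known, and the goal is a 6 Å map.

The usual approach extrapolates straight from the pilot, which risks inflating the request because surplus cryoprotectant lowers contrast even in flawless ice. Isolated 6/8-cell blastomeres vitrify reliably with 2.33% of each agent, about a third of that whole-embryo dose, whereas 1.75% is inadequate. Titrate down to your freezer's lowest reliable concentration and repeat the pilot, since the saving cannot be predicted. Then fit 1/d² against ln N, with d the resolution and N the particle count. Read off N at 6 Å and divide by the yield per embryo.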